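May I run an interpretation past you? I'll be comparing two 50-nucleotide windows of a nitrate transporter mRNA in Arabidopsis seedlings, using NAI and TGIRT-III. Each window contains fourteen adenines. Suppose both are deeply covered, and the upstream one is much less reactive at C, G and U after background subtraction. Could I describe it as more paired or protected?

Adenine's mutation rate rises least of the four bases in such experiments, though the evidence is limited. That matters when a window looks quiet because it holds more adenines, or when adenines alone support a pairing claim.

Neither applies to you. Your windows have equal adenine content, and the contrast lies at the other three bases. Weak adenine response, whatever its cause, cannot produce that difference. Normalize as you normally would, compare the window averages, and describe the upstream window as more paired or protected.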